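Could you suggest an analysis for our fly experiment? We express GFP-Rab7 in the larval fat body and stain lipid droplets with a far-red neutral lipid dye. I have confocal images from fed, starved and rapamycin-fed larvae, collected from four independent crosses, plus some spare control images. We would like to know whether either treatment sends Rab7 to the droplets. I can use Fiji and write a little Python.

Most people would measure GFP within the droplet mask, but Rab7 travels on endosomes and lysosomes, which can gather beside droplets without overlapping them. That signal would be missed, and dividing by a surrounding shell could turn a gain into a loss.

1. Begin with line scans across droplets in all three groups. Keep overlap if the peaks align. Otherwise, measure proximity throughout.
2. Apply median and top-hat filters, keeping whole droplets intact, and threshold both channels.
3. For each sliding window, count droplet pixels m, Rab7 pixels p and their union u. Average min(m/p, p/m) × (m + p)/(2u), skipping windows that lack either signal.
4. Settle the window size on your spare controls, doubling from 4 pixels to a cell's width, then compare means per cross.
5. Vary thresholds and tally skipped windows. Changing droplet size alone can shift the score.

I know of no validation in fat body, so also compare distances to droplet edges with those of puncta scattered randomly through the same cytoplasm. Neither measure proves contact.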